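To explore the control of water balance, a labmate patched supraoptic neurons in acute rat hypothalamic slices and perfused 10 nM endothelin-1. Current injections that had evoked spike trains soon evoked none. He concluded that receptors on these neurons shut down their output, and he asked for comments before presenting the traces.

Slices keep contractile vessels, and nanomolar endothelin-1 can constrict them, disrupting recordings until spikes disappear. Silence therefore cannot establish neuronal signaling, even with vehicle or antagonist controls. He should start again in fresh slices at 200 pM or less while imaging a large vessel nearby. The right dose is the highest that leaves vessels unchanged and series resistance within 15% of baseline for 30 minutes. Cells should remain able to fire. The 200 pM guide comes from limited mouse amygdala evidence, so he must verify it in rat hypothalamus.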